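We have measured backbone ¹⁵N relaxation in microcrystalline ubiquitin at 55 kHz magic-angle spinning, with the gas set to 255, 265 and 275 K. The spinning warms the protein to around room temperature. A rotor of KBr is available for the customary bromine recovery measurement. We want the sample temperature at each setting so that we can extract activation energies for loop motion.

Start with the heating. The sample sits at T = T_set + h, where h depends on friction and gas conditions. Between settings, ΔT = ΔT_set + Δh. Since Δh need not vanish, reproducing the set-point span cannot validate a thermometer.

Bromine recovery gives temperature in kelvin through

T1 (s) = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.

Differentiating at 300 K gives only about 0.5% per kelvin, so a 2% error becomes 4 K. The relation is also calibrated only over roughly 20–296 K. In practice, T1 can differ from the bromine shift thermometer by about 10 K and overstate a span by half, although the cause is unsettled.

Now propagate that error. Because Ea = R·T_cold·T_warm·ln(k_warm/k_cold)/ΔT, multiplying ΔT by 1.5 removes a third of Ea. A 10 K offset changes it by only about 7%. The span therefore needs independent support most, which leads to these steps.

1. Reproduce the experiment's spinning rate and gas flows at all three settings.
2. Measure both ⁷⁹Br T1 and shift. Convert the drift-corrected shift in ppm with T = T_ref − (δ − δ_ref)/0.025, anchored at a known temperature under slow spinning.
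3. Repeat with neat methanol in a sealed rotor. Its hydroxyl–methyl separation d, in ppm, cancels field drift and gives T = 409.0 − 36.54d − 21.85d² over about 180–330 K.
4. Compare absolute values and spans separately. Adopt methanol if another method supports its span within 1–2 K, without averaging in an outlier.
5. Report your choice and the discrepancies. If no pair agrees, give the range of Ea across scales.

External standards still miss radiofrequency heating of the protein. Laboratories also report mixed results on this disagreement, so use step 4 to check your own probe instead of borrowing a correction.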